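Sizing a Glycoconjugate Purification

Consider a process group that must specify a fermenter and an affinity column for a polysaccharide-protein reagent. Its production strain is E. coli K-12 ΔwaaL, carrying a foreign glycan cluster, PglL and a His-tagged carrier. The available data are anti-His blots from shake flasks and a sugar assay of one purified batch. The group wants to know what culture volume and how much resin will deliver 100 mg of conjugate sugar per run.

Scaling directly from these flasks could specify a fermenter about ten times larger than necessary, with resin occupied largely by unmodified carrier. Although K-12 makes no O-antigen, it retains O-antigen genes that depress foreign glycosylation in some systems. The host must therefore be settled before the equipment.

Begin with an unsaturated blot and calculate G/(G+U) from the background-corrected ladder, G, and unmodified band, U. Authenticate the ladder with glycan-specific serum and a PglL-free control. High conversion justifies keeping the strain.

Where conversion is low despite confirmed glycan synthesis, try removing wbbH through wbbL, preserving wecA and other genes the pathway requires. Compare the two hosts using the same plasmids and induction. Assay purified conjugate sugar as well, since the fraction also rises when carrier expression falls. The benefit is known for few systems, and a pathway that borrows a deleted enzyme may suffer.

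Culture volume is then 100 mg divided by the chosen host's pilot yield in mg per litre. Resin volume is the total tagged protein load divided by working binding capacity.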